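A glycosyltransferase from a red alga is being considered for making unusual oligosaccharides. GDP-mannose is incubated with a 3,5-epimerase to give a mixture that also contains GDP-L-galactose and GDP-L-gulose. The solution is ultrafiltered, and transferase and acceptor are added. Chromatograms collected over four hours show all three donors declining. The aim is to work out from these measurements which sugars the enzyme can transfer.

A peak records the net effect of every reaction that makes or consumes its compound. For any donor B:

Net loss of B = transfer + net epimerisation to other isomers + degradation.

Reading loss as transfer assumes that the last two terms are zero. Yet ultrafiltration can leave active epimerase. Suppose the transferase uses only A. Removing A disturbs the equilibrium, so B flows into A and disappears too.

Below saturation, with A removed immediately, B decays with rate constant k = (kcat/Km) × [epimerase]. Its shortest half-life is therefore 0.69/k. An illustrative 5 nM of epimerase at 100,000 per molar per second gives about 23 minutes, ample to drain B in four hours. How often filters pass that much is not established, so each term needs checking.

1. Measure epimerisation first. Its net rate is zero at equilibrium, so add fresh GDP-mannose to filtrate without transferase and watch for conversion over four hours.

2. If conversion occurs, remove the activity by another method, verify that the donors survive, and retest. Add epimerase back to a parallel assay, where faster loss of a peak suggests indirect drainage.

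3. Measure transfer by identifying products, including at early times. Each accepted donor should normally give its own. A lone product suggests interconversion, unless products comigrate or lose the distinguishing stereocentre. Product still rising after its apparent donor has run out also suggests replenishment.

4. Simplify the input. Offer GDP-mannose never exposed to epimerase, then the other donors purified. If they are unstable, generate a subset with a more selective epimerase.

5. Estimate degradation from a control without transferase, and check that the remaining loss matches both the glycosylated product and the extra GDP released.

A donor is established when interconversion cannot explain its conversion. Failing that, the data show only that at least one component is accepted, and the depletion curves yield no relative specificity constants.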